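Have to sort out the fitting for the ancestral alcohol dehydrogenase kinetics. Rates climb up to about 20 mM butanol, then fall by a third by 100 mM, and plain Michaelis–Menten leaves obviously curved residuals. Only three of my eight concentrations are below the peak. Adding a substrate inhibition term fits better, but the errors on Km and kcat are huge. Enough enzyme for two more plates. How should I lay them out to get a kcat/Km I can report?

Put most wells at low butanol, because kcat/Km comes from the initial slope and can be well determined even when kcat and Km trade off against each other.

On plate one, run eleven twofold dilutions from 100 mM to about 0.1 mM, plus a no-substrate blank, in quadruplicate. Keep the cofactor saturating, use initial rates, and cover the plate, since butanol evaporates. Use plate two with fresh dilutions, placing at least six concentrations below the estimated Km, down to a tenth of it or lower.

Fit the substrate inhibition model with kcat/Km as a parameter in its own right, and report its confidence interval. If that stays wide, use the slope of the linear low-concentration points divided by the active-site concentration.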